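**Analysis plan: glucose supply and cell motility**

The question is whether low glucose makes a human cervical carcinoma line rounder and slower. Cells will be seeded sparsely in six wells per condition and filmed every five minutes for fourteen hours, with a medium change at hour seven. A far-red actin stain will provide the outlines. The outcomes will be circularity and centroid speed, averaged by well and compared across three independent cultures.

**Choice of probe.** Both outcomes require a label that leaves shape and movement intact, so we will use SiR-XActin. The customary probe, SiR-actin, causes blebbing and bright actin aggregates in live HeLa cells within six hours, even at 100 nM. Verapamil brings these on as early as one hour, and 500 nM SiR-actin slows migration. We will assume that our line is similarly vulnerable. Staining both groups identically would not solve the problem, because we would still be measuring the response of altered cells. In HeLa cells, SiR-XActin largely avoids these artefacts and has no significant effect on migration.

**Procedure.** Every well will receive 1 µM SiR-XActin, the dose for long recordings, with no verapamil. After about two hours under normal culture conditions, we will begin imaging with excitation near 652 nm, without washing. The medium added at hour seven will also contain 1 µM probe. Circularity and speed will be calculated from these films over the full fourteen hours.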